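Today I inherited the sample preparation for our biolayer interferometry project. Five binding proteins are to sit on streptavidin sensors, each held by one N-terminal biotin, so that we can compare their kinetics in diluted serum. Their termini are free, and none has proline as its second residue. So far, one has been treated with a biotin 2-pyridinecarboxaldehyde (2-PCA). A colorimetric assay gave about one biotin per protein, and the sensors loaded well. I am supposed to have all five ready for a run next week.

The natural move is to copy that recipe four times and take good loading as success. But streptavidin captures biotin wherever it sits, and an average of one can hide a mixture of zero, one and two. Even exactly one could be misplaced, since 2-PCAs can form durable adducts outside the terminus and lysines. I could mistake differences in orientation for differences in binding.

What I need most is a small reagent panel on every binder. I will include two different 2-PCAs, a triazolecarbaldehyde and an oxazoline, remembering that the last also reacts with lysine. Each tube gets 50 µM protein and 100 equivalents in pH 7.5 phosphate, for 23 hours at 37 °C.

I must book the mass spectrometer for intact measurements on either side of a 24-hour dialysis at 4 °C. My yield is the one-label intensity over the sum of every form, unlabeled included, with multiple additions tallied separately. I will flag peaks 18 Da heavier than the dehydrated 2-PCA product. If extra labels stay on, I cannot trust the one-label population either, so I will digest it for tandem mass spectrometry or abandon that reagent.

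Next comes lifetime, since a binder leaving its biotin could look like dissociation. Some pairings hold, while others shed about half their label over a refrigerated weekend. I will sample for a week at storage and run temperatures, dialyzing to stop reattachment, and compute loss as 1 − (current labeled fraction / initial labeled fraction). Serum is full of competing termini, so I will add a challenge with 1,000 equivalents of dipeptide. Moving the pH within 6 to 8 is unlikely to rescue anything.

Each binder gets whatever preserves the most single, terminal label on run day, rechecked with the real biotin linker. They share a reagent only if all five pass. Misplacement is documented too thinly for me to predict which, if any, will fail.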